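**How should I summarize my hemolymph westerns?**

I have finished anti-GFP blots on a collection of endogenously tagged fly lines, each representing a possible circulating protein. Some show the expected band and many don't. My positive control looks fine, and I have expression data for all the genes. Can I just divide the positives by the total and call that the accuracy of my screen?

**Best answer:** Even a flawless screen could score 50% or less that way, since tags get clipped, fusions fold badly and faint bands vanish into background. Find out what a flawless screen would score in your hands. Take at least five proven hemolymph proteins with comparable tags, including scarce ones, and blot and score them exactly like your candidates. Count every failure, because the failures estimate your miss rate. Then report both detection rates side by side, with confidence intervals. Similar rates fit a good screen but leave individual blanks unresolved. That includes highly expressed genes, as you cannot assume mRNA predicts visibility.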